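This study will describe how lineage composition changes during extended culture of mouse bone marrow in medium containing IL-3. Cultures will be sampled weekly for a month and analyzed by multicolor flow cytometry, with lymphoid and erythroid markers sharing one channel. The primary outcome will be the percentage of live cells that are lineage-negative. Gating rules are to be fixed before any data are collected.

Controls. Each sample will be split into a full stain, a fluorescence-minus-one (FMO) tube and an isotype tube, all processed alike. The isotype tube will carry the whole panel, except that the shared channel will contain controls of matching isotype, fluorochrome and concentration.

Rationale. Mast cells become abundant in prolonged IL-3 cultures and can acquire dim, nonspecific antibody staining. An FMO captures only autofluorescence and spillover, so relying on it could lower the primary outcome and suggest differentiation that is absent. The size of this background may depend on the conjugates, and it will be assessed at every time point.

Validation. Known positives in fresh marrow must clear each boundary. Reports will acknowledge that raised boundaries can miss weak true expression and that isotypes may overstate or understate background.

Reporting. FcεR1α will occupy a dedicated channel alongside CD11b/Gr-1. Lineage-negative cells will be tabulated as FcεR1α-positive and FcεR1α-negative.

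Decision rule. Where the two controls coincide, the FMO will define positivity. Where the isotype tube is brighter, the boundary will be placed above its dim population.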